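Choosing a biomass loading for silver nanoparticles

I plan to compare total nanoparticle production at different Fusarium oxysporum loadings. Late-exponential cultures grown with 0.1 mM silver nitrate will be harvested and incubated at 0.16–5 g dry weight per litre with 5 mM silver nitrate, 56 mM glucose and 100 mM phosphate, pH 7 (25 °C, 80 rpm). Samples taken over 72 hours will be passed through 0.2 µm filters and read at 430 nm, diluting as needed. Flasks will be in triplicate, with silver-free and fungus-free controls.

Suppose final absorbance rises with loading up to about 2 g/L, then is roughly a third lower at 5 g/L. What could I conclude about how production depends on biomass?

Let's draw the flask, the filter and the cuvette. We want all the nanoparticles made in the flask, but we read only those that leave the fungus, stay dispersed and pass the filter. Hyphal walls and their secreted polymers bind silver particles well, and the mycelium on the membrane can trap more. That loss should grow with the very variable we're testing, and neither control reveals it, because neither contains both fungus and silver.

How large would it need to be? Suppose production simply levels off at 2 g/L. Then two and a half times the biomass need only hold back an additional third of the previously recovered particles. Our 5 mM silver is about 540 mg/L, so even at complete conversion that is roughly 180 mg/L, or 36 mg per gram of fungus, and less at partial conversion. That is well within reach for fungal biomass, so retention could explain the whole drop.

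A real decline is also possible, since dense mycelium at 80 rpm may run short of oxygen or sequester silver ions. Much of the silver will also precipitate as phosphate, limiting the dissolved supply in every flask. Finally, larger or aggregated particles can absorb less at 430 nm for the same mass of metal. One wavelength can't separate these possibilities.

So we can conclude that filterable 430 nm signal peaks near 2 g/L, making that a sensible loading for harvesting free colloid. We cannot conclude that total production falls at 5 g/L, where it may well have levelled off or kept rising. To settle it, we should take full filtrate spectra and measure metallic silver in both the filtrate and the retained solids at 2 and 5 g/L. That needs a method sensitive to chemical form, such as quantitative X-ray diffraction, because total silver analysis would also count silver phosphate and bound ions.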